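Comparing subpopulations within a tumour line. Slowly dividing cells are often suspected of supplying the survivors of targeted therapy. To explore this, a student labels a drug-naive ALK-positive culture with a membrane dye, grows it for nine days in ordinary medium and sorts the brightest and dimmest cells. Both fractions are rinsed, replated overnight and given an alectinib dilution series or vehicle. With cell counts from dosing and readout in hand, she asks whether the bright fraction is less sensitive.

Relative viability is a ratio, so its meaning depends on the state of the vehicle wells. When cells have been selected by days of kinase inhibition, their target may remain suppressed after rinsing and overnight replating. The vehicle wells can then grow too little, which flattens the curve and exaggerates tolerance. Such experiments need a measurement of phosphorylated and total target before the control can be called uninhibited.

These fractions, however, were selected by dye retention from a culture that had never received an inhibitor. Their first exposure comes in the assay itself, and the vehicle wells have no earlier inhibition to recover from. A washout time course would add nothing.

The student should therefore proceed as usual. For each fraction, she divides treated counts by that fraction's mean vehicle count, fits a dose-response curve and compares the curves across independent sorts. Because slow division alone can make cells look less sensitive, she also uses the counts at dosing for a standard growth-rate correction. The vehicle wells are a sound reference for both calculations.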